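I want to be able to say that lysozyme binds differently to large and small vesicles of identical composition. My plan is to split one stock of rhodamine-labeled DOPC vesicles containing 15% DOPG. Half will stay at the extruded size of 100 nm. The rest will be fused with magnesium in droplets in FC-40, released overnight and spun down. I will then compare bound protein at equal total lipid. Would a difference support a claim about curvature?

It would not, because sharing a stock doesn't give my two samples the same composition. The extruded half should stay at 15% DOPG. The droplet workflow retains DOPC and rhodamine-PE about a third as well as DOPG, which works out to roughly 35% DOPG in the large vesicles. I would be changing charge along with size, and matching total lipid won't fix that.

I need LC-MS/MS on both the stock and the fused product, with internal standards. For each lipid, I'll divide the final standardized signal by the initial one, then divide by the same quotient for DOPG to get its retention, r.

If the ratio has moved, my first attempt will be to divide each target fraction by its r and rescale to 100%. That suggests about 5.5% DOPG going into the droplets. Retention may change with the recipe, so I'll remeasure this pilot, and size and count it too, since less DOPG may mean less fusion and fewer vesicles.

I'll run the binding comparison once the two finished compositions match.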